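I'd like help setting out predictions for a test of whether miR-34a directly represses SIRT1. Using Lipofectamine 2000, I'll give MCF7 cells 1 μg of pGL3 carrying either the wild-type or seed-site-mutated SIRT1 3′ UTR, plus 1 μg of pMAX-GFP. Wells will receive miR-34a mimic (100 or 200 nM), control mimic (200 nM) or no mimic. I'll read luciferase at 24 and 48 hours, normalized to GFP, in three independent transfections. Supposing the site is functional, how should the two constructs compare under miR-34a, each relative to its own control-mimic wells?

Let's write two ratios on the board. For each construct, we divide luciferase/GFP with miR-34a by luciferase/GFP with control mimic. Baseline differences, including plasmid quality and relief of endogenous miR-34a repression in the mutant, largely drop out.

What else differs between those wells? At 100 to 200 nM, a mimic can stress cells or compete for silencing machinery. The control matches that burden at 200 nM, but it does not reproduce miR-34a's effects on growth or any targeting of the vector. GFP may not cancel these fully either, because it uses a different promoter. However, both luciferase constructs share their promoter, coding sequence and nearly all their UTR, so these effects should move both ratios similarly. To fake direct repression, they would have to distinguish a few seed-site bases, which is unlikely.

We also compare 100 nM mimic with 200 nM control, and different RNA loads could alter plasmid delivery. GFP should absorb most of that, and the remainder applies to both constructs. The 200 nM comparison is simply the cleaner one.

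If the site is functional, we expect the wild-type ratio to fall clearly below one, while the mutant stays near one or falls much less. Control-mimic wells should resemble those without mimic. Repression may deepen at 48 hours, though the two doses could look alike because 100 nM may already saturate the response. Selective loss of repression in the mutant would support direct targeting through that site.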